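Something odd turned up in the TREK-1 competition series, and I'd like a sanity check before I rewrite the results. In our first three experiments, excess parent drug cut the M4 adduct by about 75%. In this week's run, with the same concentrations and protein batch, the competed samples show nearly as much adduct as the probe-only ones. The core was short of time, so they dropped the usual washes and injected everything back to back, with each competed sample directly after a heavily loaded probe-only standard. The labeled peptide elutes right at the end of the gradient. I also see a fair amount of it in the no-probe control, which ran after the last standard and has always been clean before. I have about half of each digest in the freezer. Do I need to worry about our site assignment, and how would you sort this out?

Your assignment is probably fine, because this looks like carryover. A late-eluting peptide, skipped washes and heavy standards all fit, and a no-probe sample cannot make its own adduct. The spectra identifying the residue are unaffected, and three earlier experiments support competition.

I'd hold off rewriting and do this:

1. Check that the no-probe signal matches the adduct's mass, retention time and fragments, and that the earlier runs had clean blanks.
2. Ask the core to clean the needle, trap and column with an isopropanol-rich wash and extend the high-organic hold. Run a standard followed by two blanks to prove that this works before spending any digest.
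3. Inject some frozen no-probe digest after a clean blank. If the adduct has gone, carryover is confirmed. If it persists, the digest was probably contaminated or mislabeled, and you should repeat the labeling.
4. Run the competed samples, then probe-only samples, with washes and blanks between them and standards last. Keep enough for another injection, and normalize to unmodified TREK-1 peptides.

If blanks won't clear, use a fresh trap and column. If everything is clean but competition is still missing, repeat with fresh parent drug stock.

Exclude this week's quantification and record why, rather than attempting a carryover subtraction. A clean reinjection can count as your fourth experiment.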